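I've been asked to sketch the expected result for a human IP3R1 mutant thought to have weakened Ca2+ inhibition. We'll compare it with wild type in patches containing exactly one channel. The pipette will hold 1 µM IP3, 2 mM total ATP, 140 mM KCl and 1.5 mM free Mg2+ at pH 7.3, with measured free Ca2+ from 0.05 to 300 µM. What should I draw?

Unequal expression would be most people's first concern, but we're measuring one channel at a time. The millimolar ATP catches my eye, because a modulator in excess can bury a regulatory defect. In Mg-free solution, 5 mM ATP can make an inhibitory-site mutant close just as wild type does.

That takes saturating free ATP, however, and our Mg2+ will bind over nine tenths of the total. With a dissociation constant of roughly 0.1 mM, I get about 125 µM free, close to the receptor's EC50 of 150 µM. The saturation simply isn't there.

The recipe can stand. If the hypothesis is right, I expect similar activation in both genotypes, with the mutant staying more active as wild type declines. I'll draw that, record as planned, and fit the two limbs separately.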